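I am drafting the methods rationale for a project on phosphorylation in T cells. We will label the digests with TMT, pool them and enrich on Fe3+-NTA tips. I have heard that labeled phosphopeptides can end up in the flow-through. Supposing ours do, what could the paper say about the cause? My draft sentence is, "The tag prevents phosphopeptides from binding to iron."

That sentence would present a likely explanation as an established mechanism. Write instead, "TMT-labeled phosphopeptides can escape Fe3+-NTA, probably because the tag weakens retention." Leftover reagents or an overloaded tip could also contribute.

Enrich equal labeled and mock-labeled portions of one digest, re-enrich their flow-throughs and washes, and compare the fractions of phosphopeptide signal lost. Extra loss with TMT implicates the label or its by-products, while equal loss points to buffer, handling or capacity. Report whichever you find, and if labeled peptides escape, first test loading in 0.5% acetic acid against your usual buffer.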